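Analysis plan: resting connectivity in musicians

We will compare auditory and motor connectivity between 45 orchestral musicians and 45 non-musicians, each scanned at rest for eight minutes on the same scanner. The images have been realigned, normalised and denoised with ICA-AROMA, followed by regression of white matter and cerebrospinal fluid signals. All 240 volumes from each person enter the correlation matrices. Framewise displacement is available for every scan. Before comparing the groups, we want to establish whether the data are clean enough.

We will correlate each connection with mean framewise displacement across participants, then shuffle the displacement values to obtain a null distribution. If the observed and null densities share over 95% of their area, a conventional cutoff, we will compare the groups. Otherwise, we will revisit denoising.

This check can mislead after scrubbing, because averaging over surviving frames hides both the worst movements and the amount of data lost. Here, everyone contributes all 240 volumes. The mean therefore covers every movement, there is no data loss to test, and the usual check is appropriate.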